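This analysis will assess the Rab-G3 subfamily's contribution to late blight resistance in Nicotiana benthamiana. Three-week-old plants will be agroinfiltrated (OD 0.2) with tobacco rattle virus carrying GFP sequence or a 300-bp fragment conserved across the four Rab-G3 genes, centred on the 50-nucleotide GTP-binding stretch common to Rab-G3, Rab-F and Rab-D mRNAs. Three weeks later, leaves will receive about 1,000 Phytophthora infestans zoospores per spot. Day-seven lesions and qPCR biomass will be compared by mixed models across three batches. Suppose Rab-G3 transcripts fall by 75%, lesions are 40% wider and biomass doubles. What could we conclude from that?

The obvious reading is that Rab-G3 supports resistance, since its transcripts fall by 75% and both lesion width and pathogen biomass rise relative to the GFP virus control.

That attribution requires silencing to be confined to Rab-G3, which is unlikely with this fragment. The plant dices the viral insert into small RNAs of about 21 to 24 nucleotides, and these can direct silencing of any closely matching transcript. The 50-nucleotide stretch shared with Rab-F and Rab-D contains 30 possible 21-nucleotide windows, so both subfamilies will probably be knocked down to some degree. Rab-D serves ER-to-Golgi transport and Rab-F serves endosomal traffic. Reducing either could impair defence protein secretion, immune receptor trafficking or general leaf health, and so produce the same increase in disease. The GFP control does not share this effect, three batches would simply reproduce it, and measuring Rab-G3 transcripts alone cannot reveal it.

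We will therefore repeat the silencing with two non-overlapping fragments from divergent coding or untranslated regions, joining gene-specific pieces if needed and excluding 21-nucleotide matches to other genes. We will measure Rab-F and Rab-D transcripts alongside Rab-G3. Increased disease with both constructs, with those subfamilies unchanged, would support a role for Rab-G3.

As it stands, the result shows that this construct increases susceptibility, but it cannot tell us how much of the effect, if any, comes from losing Rab-G3.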